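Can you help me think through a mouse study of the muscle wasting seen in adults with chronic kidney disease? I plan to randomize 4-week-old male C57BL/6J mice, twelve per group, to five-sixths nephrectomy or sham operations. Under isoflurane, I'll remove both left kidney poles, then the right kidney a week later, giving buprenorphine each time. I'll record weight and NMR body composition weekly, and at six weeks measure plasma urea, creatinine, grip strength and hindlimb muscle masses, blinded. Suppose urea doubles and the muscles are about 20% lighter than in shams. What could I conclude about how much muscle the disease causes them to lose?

Four-week-old mice are still growing rapidly, and your shams will add substantial muscle over those six weeks. Uremia and reduced appetite restrict growth, so the nephrectomized mice could finish 20% lighter while having more muscle than they started with. That is the likely outcome here, and it differs from adults losing established muscle.

You could conclude that the disease produces a 20% muscle deficit relative to shams, but not that 20% was lost. Check your weekly NMR data: lean mass that rises more slowly indicates impaired growth, whereas a sustained fall suggests wasting. To model adult wasting, operate at about 12 to 16 weeks or later, and include a baseline group for muscle masses.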